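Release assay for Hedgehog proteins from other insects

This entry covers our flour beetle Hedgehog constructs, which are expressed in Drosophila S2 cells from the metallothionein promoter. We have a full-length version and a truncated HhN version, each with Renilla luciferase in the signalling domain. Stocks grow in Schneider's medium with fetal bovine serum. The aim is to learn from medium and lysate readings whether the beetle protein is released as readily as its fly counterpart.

Supply extra cholesterol before and during expression. Hedgehog consumes it during self-cleavage, S2 cells cannot make it, and serum may not meet demand. Without it, an apparent species difference in release could reflect unequal amounts of precursor stranded in the endoplasmic reticulum.

1. Transfect beetle and fly constructs in parallel, including cytoplasmic firefly luciferase to monitor cell health.

2. When transfection is finished, add water-dispersible cholesterol at 1×, or 4 µL of 250× concentrate per mL. Continue for five days so that cells are supplied when expression starts. For shorter experiments, begin before transfection.

3. Replenish it at every medium change for every construct, so that all are compared under the same conditions.

4. On the first run, include 0, 0.5×, 1× and 2×. Support for supplementation comes from fly Hedgehog fusions, so the benefit for beetle protein needs checking. Add carrier-only wells if possible, because cyclodextrin could itself affect release.

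5. Induce for 36 hours in fresh medium with 100 µM copper sulfate and the same cholesterol dose, since processing continues to consume sterol.

6. Blot lysates with an antibody that detects the tagged signalling domain. Calculate f = processed/(processed + precursor). The fly fusions run near 56 and 80 kDa, while beetle sizes may differ. Keep the lowest dose at which f plateaus for both species and cells stay healthy.

7. Calculate R = medium activity/lysate activity. Rising f and R for full-length protein, without a rise in HhN secretion, indicate that cholesterol was limiting.

8. Report dose, f and R together. Use R/f to allow for residual precursor, provided both forms are equally luminescent and only processed protein is released.

9. Keep conclusions narrow. HhN traffics differently, so the gap between constructs does not measure anchor strength, and cleavage does not establish palmitoylation.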